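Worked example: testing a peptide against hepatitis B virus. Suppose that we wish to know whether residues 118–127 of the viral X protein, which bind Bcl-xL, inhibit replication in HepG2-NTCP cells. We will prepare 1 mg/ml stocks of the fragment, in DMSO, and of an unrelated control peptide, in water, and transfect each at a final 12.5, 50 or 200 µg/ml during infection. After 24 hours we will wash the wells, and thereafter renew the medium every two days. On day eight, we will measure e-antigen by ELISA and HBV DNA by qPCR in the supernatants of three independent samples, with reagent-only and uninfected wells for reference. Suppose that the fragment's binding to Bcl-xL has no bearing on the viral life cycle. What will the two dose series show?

First work out what each well receives besides peptide. Reaching 12.5, 50 and 200 µg/ml from a 1 mg/ml stock requires dilutions of 1 in 80, 1 in 20 and 1 in 5. The fragment wells therefore contain 1.25%, 5% and 20% DMSO from the stock, while the control wells receive only water.

Could this harm the cells enough to imitate an antiviral effect? HepG2-NTCP cells tolerate about 2% DMSO, which is often included to improve infection, so the lowest dose should do little harm and might even raise the viral signal. A day in 5% is stressful, particularly alongside transfection reagent, and may cause some cell loss. A day in 20% will kill most or all of the cells. Washing at 24 hours cannot reverse that damage.

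Both e-antigen and newly released HBV DNA depend on living, infected cells, so they will fall together, and their agreement will not establish specificity. The control peptide and ordinary reagent-only wells lack the matching solvent exposure. Diluting the medium by 20% with water is a much milder insult.

A useful test needs a far more concentrated stock, such as 40 mg/ml if solubility permits, which gives 0.5% DMSO at the top dose. Both peptides should use the same solvent, with DMSO equalised across all wells and viability measured in parallel.

As planned, the control series will stay roughly flat, near the reagent-only level. The fragment series will be near or somewhat above that level at 12.5 µg/ml, possibly reduced at 50 µg/ml, and close to background at 200 µg/ml, apart from any residual inoculum DNA. It will look like dose-dependent inhibition of HBV, but the cause will be DMSO toxicity.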